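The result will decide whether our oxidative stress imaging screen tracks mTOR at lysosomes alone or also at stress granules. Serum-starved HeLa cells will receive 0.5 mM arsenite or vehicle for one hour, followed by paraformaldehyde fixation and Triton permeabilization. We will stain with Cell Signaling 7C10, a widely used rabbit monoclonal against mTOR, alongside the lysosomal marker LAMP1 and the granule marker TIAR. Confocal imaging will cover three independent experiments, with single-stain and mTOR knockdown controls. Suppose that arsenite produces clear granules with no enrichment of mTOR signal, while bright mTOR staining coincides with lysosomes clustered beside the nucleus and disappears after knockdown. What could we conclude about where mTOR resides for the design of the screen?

The images record where 7C10 can bind in fixed, permeabilized cells. Loss of signal after knockdown shows that the staining is mTOR, and the single stains exclude bleed-through. Crowding beside the nucleus can inflate overlap with LAMP1, but lysosomes are an established site for mTOR, so I am comfortable with that positive finding.

The empty granules need more thought. Failed stress induction is excluded by the clear TIAR foci. Bright lysosomes could obscure adjacent granules, but confocal sections should still resolve those farther out in the cytoplasm. Neither explanation troubles me much.

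What remains is the assumption that this antibody sees mTOR equally well in both places. A monoclonal recognizes one small patch of a very large protein. On lysosomes, mTOR faces the cytosol in an assembled complex. Within a granule, it could have different partners and be surrounded by densely packed protein and RNA, which paraformaldehyde then crosslinks. That patch could be hidden in granules while remaining exposed on lysosomes. TIAR staining shows that antibodies can reach an abundant granule protein, but says little about this particular epitope.

Does knockdown help here? It can only remove signal that was visible to begin with. Whether granules lack mTOR or contain mTOR that 7C10 cannot see, I would predict the same images, with lysosomal staining that vanishes on knockdown. Three repeats would reproduce the same blind spot. Since mTORC1 components, including raptor, can associate with stress granules, the hidden pool is a credible possibility, and a screen confined to lysosomes would never expose the mistake.

I would conclude confidently that a pool of mTOR is lysosomal under these conditions, while leaving granule residence unresolved. I cannot say that masking is occurring, but the risk is too substantial to design around lysosomes alone. Keep the granule readout until you have repeated the arsenite comparison with a knockdown-validated antibody against a distant region of mTOR, and use that reagent for the screen if it reveals a granule pool.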